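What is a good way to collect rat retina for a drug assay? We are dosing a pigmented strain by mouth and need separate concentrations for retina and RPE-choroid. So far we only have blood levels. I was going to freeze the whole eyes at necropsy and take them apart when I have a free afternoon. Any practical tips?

Fix them briefly instead. Thawed retina tends to retain pigment, and if your compound binds melanin, a speck can hold as much drug as the entire retina. Draw the aqueous and vitreous before enucleating, give the globe 90 minutes in 10% neutral buffered formalin at room temperature, then open it and lift the retina away. Less time leaves it soft, and more makes it brittle. Pigmented eyes seem to lose surprisingly little drug, but few compounds have been checked, so compare unseparated posterior tissue from fixed and fresh fellow eyes.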